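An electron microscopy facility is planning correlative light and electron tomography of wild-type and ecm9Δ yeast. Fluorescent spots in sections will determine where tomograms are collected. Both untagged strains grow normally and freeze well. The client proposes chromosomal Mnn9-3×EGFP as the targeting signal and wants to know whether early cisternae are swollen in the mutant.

**Question 1. Will the tomograms sample both strains fairly?**

They may not. Mnn9, like Anp1, is depleted from the ecm9Δ Golgi, so targeting could favor unrepresentative, bright cisternae, whatever the tag's size. The tagged mutant may also be unobtainable despite normal growth, probably because tagging further weakens mannosylation.

**Question 2. How should the facility choose its signal?**

It should list the mutant's defects and avoid the affected pathway, including the GDP-mannose transporter Vrg4. Yol107w-3×EGFP is the first choice because both backgrounds tolerate it. Staff should transform both strains together, with SEC7 tagging as a control, and switch markers if only the candidate fails, and only in the mutant.

**Question 3. What comes before tomography?**

Yol107w's cis specificity is unconfirmed, so staff should compare it with Anp1 in wild type and with Sec7 in both strains. They should measure total and punctate fluorescence and include an ECM9-restored strain. The evidence covers just one deletion and background, and proving lethality would require tetrads from a tagged heterozygous diploid.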